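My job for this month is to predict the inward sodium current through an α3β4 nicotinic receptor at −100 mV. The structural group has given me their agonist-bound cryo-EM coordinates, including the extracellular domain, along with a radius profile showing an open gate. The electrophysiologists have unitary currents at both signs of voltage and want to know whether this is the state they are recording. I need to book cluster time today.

That profile says nothing about the lateral portals feeding the pore. If they're cramped and I pin the supplied coordinates, I could get a fraction of the true inward current and spurious rectification. I'll book four microsecond-long runs with a free backbone, no field and lightly tethered agonist. When the portal widths and domain RMSDs stop drifting, I'll take at least two typical, still-open, hydrated frames and pin each backbone to its frame at 5 kcal/mol/Å² for the voltage runs. The approach is only lightly tested, so I'll check both polarities against the recordings and the unrelaxed model.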